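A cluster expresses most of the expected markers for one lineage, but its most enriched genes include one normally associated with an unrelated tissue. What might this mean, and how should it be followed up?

Most often the lineage call is right and the gene is simply less tissue specific than its reputation, or marks a particular state. Check its expression in a relevant atlas, and see how many cells express it, since a few can produce a large fold change.

Next consider doublets, which bring several markers of a second cell type and often higher counts, and can be flagged with scDblFinder. Ambient RNA is likelier if the gene also appears in empty droplets and across clusters from one sample, in which case try SoupX or CellBender. If neither fits, inspect the reads for misassignment from a paralogue or overlapping gene.

In imperfectly annotated species, the gene could be an expected marker misnamed. Some horse annotations appear to call mast cell tryptase RET, for example. Check by aligning its encoded protein with those of the missing markers.

Keep the lineage label meanwhile. If the signal recurs across biological replicates and matters to your question, confirm it by RNAscope or immunostaining alongside a lineage marker.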